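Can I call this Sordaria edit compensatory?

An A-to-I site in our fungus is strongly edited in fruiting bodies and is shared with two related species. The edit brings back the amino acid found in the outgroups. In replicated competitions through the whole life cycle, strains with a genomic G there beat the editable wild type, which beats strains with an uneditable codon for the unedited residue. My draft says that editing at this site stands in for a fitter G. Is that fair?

A hasty verdict based on outgroups alone would confuse "G was once tolerated" with "G is better now". When ancestry is your only evidence, you need to bound how many sites would prefer G and test whether the implied substitutions happened.

Your competitions, however, measure the preference directly. Genomic G beats editing, and editing beats the unedited residue, which is what compensation means. Keep your sentence, limited to this site and your growth conditions. Comparative findings differ between labs, so check several species sets and rules for calling ancestral editing before generalising to other sites.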